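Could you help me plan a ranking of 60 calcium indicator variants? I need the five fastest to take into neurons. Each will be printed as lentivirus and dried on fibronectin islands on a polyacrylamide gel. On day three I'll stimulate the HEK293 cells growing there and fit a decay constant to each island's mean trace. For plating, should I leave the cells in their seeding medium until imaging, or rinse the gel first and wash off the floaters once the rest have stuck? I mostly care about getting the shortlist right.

Leave them in their seeding medium, and skip both rinses. On this kind of array, rinsing before seeding or after attachment increases cross-contamination between islands. Your ranking depends on each trace belonging to one variant. A fast indicator mixed with a bright, slow neighbour will look slower than it is and could miss the shortlist.

Here is the plan.

1. Seed the HEK293 cells at 40% confluence directly onto the freshly printed array.
2. Let them attach for 30 minutes at room temperature.
3. Move the dish to 37 °C and 5% CO₂ with the same medium and any floaters still in it.
4. Keep your day-three recording. Established arrays tolerate washes and perfusion at two to three days, so you can change to imaging buffer and deliver the stimulus then. By day four the cells form mounds that lift off easily.
5. Inspect each island in sub-regions. Most should respond alike, but a few cells can still carry a neighbour's variant. Exclude sub-regions that are unusually bright or whose time course disagrees with the rest.
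6. Average what remains, fit the decays and rank the variants.

This procedure is established for vector dried in trehalose/protamine buffer on islands about 340 µm wide at 500 µm pitch. If your buffer or spacing differs, or you want to try a gentler rinse, run a check first. Print replicate dishes in one run, with two colours on adjacent islands and some islands without vector. Leave some unrinsed, rinse some before seeding and rinse others after attachment. Two to three days later, measure the fractions of wrong-colour cells on printed islands and fluorescent cells on vector-free ones.

Unless a rinse gives lower fractions than its unrinsed partners, choose your five variants from unrinsed arrays.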